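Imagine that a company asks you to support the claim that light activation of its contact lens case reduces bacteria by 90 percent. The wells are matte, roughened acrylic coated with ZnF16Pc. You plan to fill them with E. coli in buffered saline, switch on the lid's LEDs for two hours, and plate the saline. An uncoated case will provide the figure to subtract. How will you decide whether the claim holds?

Think about what you would be subtracting. In contact with bare roughened acrylic, the count drops by about half in two hours, even with the LEDs off. With this coating, it stays nearly level until they come on. Perhaps cells cling to the bare wall, but you can choose your baseline without settling that, since the coated case largely lacks the loss regardless.

Now, 90 percent is 1 log. A case that really achieves 1.2 log would appear to give 0.9 after your subtraction, and you would reject a true claim. Subtract percentages and you lose about 50 points.

So test coated and uncoated cases, LEDs on and off, with at least three of each for the whole two hours. Plate at both ends, calculate log10(initial/final), and compare the dark losses. When they differ, take coated lit minus coated dark. Credit any extra loss in lit over dark uncoated cases to the LEDs, and remove it from the coating's figure.

Show the uncoated loss separately, and support the claim if your figure reliably reaches 1 log.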